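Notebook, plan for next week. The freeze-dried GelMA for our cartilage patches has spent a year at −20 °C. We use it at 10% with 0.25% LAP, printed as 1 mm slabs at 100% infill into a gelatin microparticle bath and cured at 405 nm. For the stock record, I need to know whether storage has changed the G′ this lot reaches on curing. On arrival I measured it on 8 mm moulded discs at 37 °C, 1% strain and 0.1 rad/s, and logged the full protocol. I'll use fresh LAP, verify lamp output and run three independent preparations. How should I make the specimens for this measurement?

My first inclination is to print the specimens, since that is how we use the material. But the stock record asks whether this lot has changed, and my only earlier value comes from moulded discs. Whatever I alter in making them will be mixed up with the year in the freezer.

Would printing alter enough to matter? Even at 100% infill, a slab made in a microparticle bath can hold trapped gelatin and imperfect joins between strands. At 37 °C that gelatin melts, leaving soft defects, and bath water may dilute the ink or draw out LAP before curing. A lower G′ could then look just like degradation. Printed slabs would tell me about the patches, but I have no arrival value for them.

Moulding has its own sensitivity, which is the temperature history before exposure. GelMA that has cooled and formed helices generally cures to a stiffer network than GelMA cured warm, and the difference persists at 37 °C. That could outweigh any storage effect. However, I logged the full protocol, so I can repeat the dissolution, hold time and curing temperature, along with the disc thickness and any soak. Fresh LAP and the lamp check already cover the other likely causes of a weaker cure.

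I also wonder about 0.1 rad/s, where each cycle takes about a minute and a small warm disc has time to dry. Yet a covalent gel should be on its elastic plateau there, 1% strain should be within its linear range, and the arrival discs faced the same conditions. Changing the settings would only weaken the comparison.

So I'll cast 8 mm discs from the three independent preparations, following the arrival protocol exactly, and measure them as before. I'm confident that is the right specimen for this question, and it needs no printed set alongside it. The new mean and spread will go in the record next to the original value.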